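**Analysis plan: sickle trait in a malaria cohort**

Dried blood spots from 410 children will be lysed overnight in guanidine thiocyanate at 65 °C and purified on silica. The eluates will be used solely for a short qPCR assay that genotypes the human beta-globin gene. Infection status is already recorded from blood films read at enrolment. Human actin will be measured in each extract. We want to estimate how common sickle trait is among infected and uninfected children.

The usual approach is to lyse overnight and accept extracts on their actin signal, which is flawed when the target is scarce Plasmodium DNA. Prolonged heating in this buffer can erase the parasite signal while human recovery improves, so such work needs one to two hours of lysis and a parasite control.

Here, however, the only target is human, and infection status comes from films. Actin reports on the very DNA being genotyped. We will keep the overnight incubation, include blanks and known genotypes, repeat extracts with poor actin, and compare trait frequencies as planned.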